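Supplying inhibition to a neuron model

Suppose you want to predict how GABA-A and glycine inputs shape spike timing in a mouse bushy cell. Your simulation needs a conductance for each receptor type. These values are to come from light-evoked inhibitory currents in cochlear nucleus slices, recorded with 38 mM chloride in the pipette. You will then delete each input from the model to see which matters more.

The prediction depends on how current is converted to conductance. It is tempting to use g = I/(V − E) with the calculated chloride potential as E for both receptors. In this nucleus, however, GABA-A responses can reverse up to about 30 mV below that value and 10–15 mV below glycine responses, although bushy cells lie closer to the calculation. An input recorded near its reversal would enter the model as almost nothing, and deleting it would misleadingly have no effect.

Findings vary among laboratories, so locate both reversals in roughly five of your cells, judging any separation against error and blocker-free drift.

Collect responses between −107 and +13 mV before and during 2 µM strychnine, then verify full block with 10 µM gabazine. Plot the strychnine-resistant current (GABA-A) and the difference current (glycine) against corrected voltage. Each zero crossing supplies E, and each slope at −60 mV supplies g.

Whether this improves accuracy over single-voltage estimates remains untested in these cells. Unless the reversals plainly match, give each model synapse its own measured slope conductance.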